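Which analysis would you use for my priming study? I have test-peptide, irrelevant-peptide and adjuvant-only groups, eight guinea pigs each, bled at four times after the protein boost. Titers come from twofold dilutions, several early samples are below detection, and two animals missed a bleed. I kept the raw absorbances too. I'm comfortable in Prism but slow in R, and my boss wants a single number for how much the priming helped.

I'd fit Prism's mixed-effects model to log2 titers, with group, time and their interaction, using the Geisser-Greenhouse correction. It keeps the animals that missed a bleed.

Set undetectable samples to half the lowest measurable titer. If they dominate the first bleed, report that bleed as percent seropositive and model the other three. Widespread nondetects would justify a censored model in R.

For your boss, take the test minus adjuvant-only difference in predicted means across bleeds, and raise 2 to that difference and its Tukey 95% confidence limits. That gives "priming changed geometric mean titers X-fold." Use that baseline because an irrelevant peptide may itself lower titers, inflating the apparent benefit. Show the time course and all three pairwise comparisons alongside, and say priming helped only if the test group clearly exceeds both controls.

The absorbances let you interpolate titers at a fixed cutoff from four-parameter curves, which is worth doing first for better precision.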